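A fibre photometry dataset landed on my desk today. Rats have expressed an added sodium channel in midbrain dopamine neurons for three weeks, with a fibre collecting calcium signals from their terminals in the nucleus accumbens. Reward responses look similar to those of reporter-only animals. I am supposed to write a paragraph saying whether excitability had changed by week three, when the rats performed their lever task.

My fibre reports terminal calcium, which can normalise during prolonged channel expression even when spikes are nearly gone. That is known from fly Kenyon cells, and I cannot assume it either way here. I need somatic current-clamp recordings at week three in both groups, counting fast spikes during increasing one-second steps. Extra spikes at equal current would mean excitation, and fewer would mean suppression. My second choice is imaging individual cell bodies and averaging ΔF/F with non-responders retained. Until then, I will describe excitability as undetermined.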